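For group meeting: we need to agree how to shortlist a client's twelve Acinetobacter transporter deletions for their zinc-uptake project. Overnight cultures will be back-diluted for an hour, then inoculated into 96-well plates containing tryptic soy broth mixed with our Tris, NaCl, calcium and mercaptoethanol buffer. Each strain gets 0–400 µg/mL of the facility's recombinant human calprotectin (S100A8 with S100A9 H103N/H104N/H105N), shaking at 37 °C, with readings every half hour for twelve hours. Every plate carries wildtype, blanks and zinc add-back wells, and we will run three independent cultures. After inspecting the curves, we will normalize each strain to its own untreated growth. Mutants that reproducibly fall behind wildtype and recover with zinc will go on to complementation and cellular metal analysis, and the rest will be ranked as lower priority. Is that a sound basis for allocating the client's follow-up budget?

Our first question is what this particular calprotectin withholds. The usual growth assay uses wild-type protein, which binds zinc at two sites and also captures manganese and ferrous iron at the six-histidine site. Our variant lacks the S100A9 tail histidines that complete that site, so it should lose most of its hold on manganese and iron. Zinc needs fewer ligands and should still bind tightly there, while the other site is untouched. That would undermine a manganese screen, but for a zinc project it probably makes the result easier to interpret.

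It also helps with the add-back. With wild-type protein, excess zinc can occupy the shared site and free other metals, so rescue is ambiguous. Here, recovery points more directly to zinc shortage. Could the variant be too weak in tryptic soy broth? It may inhibit less overall, but its zinc capacity should be largely preserved, our buffer supplies calcium and reductant, and the dose series will show where growth becomes limited.

Stored zinc from the overnight cultures could delay a phenotype, though twelve hours of outgrowth should dilute it. A generally sick deletion could look sensitive, but normalizing to its own untreated growth, inspecting the curves and requiring rescue all guard against that. Redundant transporters could hide a real contributor, and we cannot exclude that risk with single deletions. Still, we are only ranking those strains lower, and a deletion with no phenotype would give complementation little to restore anyway.

We should go ahead as written with the facility's variant, and direct the client's follow-up budget to the mutants that reproducibly fall behind wildtype and recover with zinc.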